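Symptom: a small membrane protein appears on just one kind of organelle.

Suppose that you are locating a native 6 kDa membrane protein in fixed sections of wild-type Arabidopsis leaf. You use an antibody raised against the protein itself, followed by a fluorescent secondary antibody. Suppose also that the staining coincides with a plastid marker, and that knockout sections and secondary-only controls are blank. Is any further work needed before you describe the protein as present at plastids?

Explanation: This pattern arises when the plant makes and delivers its own protein, fixation holds it in place, and antibodies then bind to it. The blank controls support the specificity of that binding.

A single pattern deserves more suspicion when a very small membrane protein is expressed with a split fluorescent tag. The viral protein P3a, paired with P17, can give clear plastid fluorescence while missing the mitochondria that the reciprocal pairing reveals. Moving tags between its termini can also change the location. In such experiments, you should image both pairings and tag each end before excluding an organelle.

Your protein comes from wild-type tissue and carried no tag while it was being targeted. No fusion could have redirected it, and there are no fragments to exchange.

Action: Complete the normal immunofluorescence routine. Acquire samples and controls with the same settings, check for bleed-through between channels, and score fields chosen independently of overlap. Then report that the protein is detected at plastids, without making any fusion constructs.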